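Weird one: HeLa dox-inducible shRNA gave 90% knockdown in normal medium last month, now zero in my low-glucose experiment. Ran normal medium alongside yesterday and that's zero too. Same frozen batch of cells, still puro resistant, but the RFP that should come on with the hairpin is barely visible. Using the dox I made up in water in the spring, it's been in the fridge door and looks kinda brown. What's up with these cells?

Your cells are probably fine and the dox has gone off. It degrades in water, especially with light and warmth, and a fresh solution is yellow. The missing RFP points to failed induction, and your normal-medium control shows that low glucose isn't needed to explain it.

Make fresh doxycycline hyclate at 1 to 10 mg/ml in water, filter it, and freeze single-use aliquots in the dark at -20°C. Treat cells in normal medium with no dox, old dox and fresh dox at your usual dose, typically 1 µg/ml. RFP should be obvious with the fresh stock in 24 to 48 hours. Check knockdown at about 72 hours, replenishing dox every two days.

If fresh dox fails too, the next suspect is silencing of the inducible promoter. Puro resistance doesn't exclude that, because it usually runs off a separate promoter. Thaw your earliest vial and test it with dox that's working for someone else. If only some cells turn red, sort those, and if none do, re-transduce.

When you repeat the low-glucose experiment, induce for two to three days before switching medium so that both arms start with the same knockdown. Include a non-targeting hairpin with dox and use the lowest effective dose, since dox itself impairs mitochondrial translation, which matters more when glucose is scarce.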